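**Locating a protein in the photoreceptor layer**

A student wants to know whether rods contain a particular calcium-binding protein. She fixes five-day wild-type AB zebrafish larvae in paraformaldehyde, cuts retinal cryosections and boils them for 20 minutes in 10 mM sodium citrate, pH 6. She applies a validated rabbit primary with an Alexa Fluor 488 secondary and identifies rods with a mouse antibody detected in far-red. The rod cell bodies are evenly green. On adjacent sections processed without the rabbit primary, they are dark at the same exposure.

A hasty verdict that these green rods are an artefact would throw away a sound result. That suspicion belongs to transgenic tissue. Boiling citrate can quench GFP while leaving YFP and DsRed fluorescent, and both can also withstand lithium borohydride bleaching. In a rod YFP line, the reporter could supply all the green signal, so the target would need another channel unless quenching had been demonstrated. Laboratories differ on how well reporters survive, and anyone using one should image unstained sections before and after treatment.

These larvae are wild type, however, and contain no fluorescent protein. The 488 channel is available, and the ordinary analysis applies.

1. Image stained and control sections with identical settings.
2. Outline the rods using the far-red marker.
3. Confirm in several larvae that green intensity within those outlines exceeds the control level.

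The dark control argues against autofluorescence and nonspecific secondary binding, and the primary is already validated. The student can keep her dyes and report that rods contain the protein.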